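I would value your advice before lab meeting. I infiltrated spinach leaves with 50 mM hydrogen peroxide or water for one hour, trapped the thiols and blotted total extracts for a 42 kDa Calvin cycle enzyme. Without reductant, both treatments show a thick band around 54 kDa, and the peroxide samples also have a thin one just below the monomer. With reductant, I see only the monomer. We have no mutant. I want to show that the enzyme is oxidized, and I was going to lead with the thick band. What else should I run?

Hold back the thick band, because it may be the Rubisco large subunit (RbcL). This very abundant protein runs at 50–55 kDa and can attract more nonspecific signal in unreduced lanes, so vanishing with reductant does not make the band a form of your enzyme.

1. Overlay the blot on a total protein stain. If the band shares the position and shape of RbcL, provisionally call it background.
2. Probe unreduced strips with preimmune serum, an unrelated antibody and secondary antibody alone, or repeat after Rubisco depletion. The effect is not well characterized and antibodies may differ, so check yours.
3. See whether the combined monomer signal drops when the thick band appears. Little change favors background.
4. Follow up the thin band, since an internal disulfide usually makes a monomer run slightly faster. Test whether darkness favors it and whether infiltrating 5–10 mM DTT favors the slower form.

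At the meeting, present the doublet as your candidate redox change. Say that the 54 kDa band may be nonspecific detection of RbcL and remains unassigned.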